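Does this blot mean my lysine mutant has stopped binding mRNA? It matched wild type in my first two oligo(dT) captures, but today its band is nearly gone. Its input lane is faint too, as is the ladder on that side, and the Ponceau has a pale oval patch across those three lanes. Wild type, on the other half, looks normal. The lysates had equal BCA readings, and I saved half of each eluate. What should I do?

No, this looks like a failed transfer. A pale oval on the Ponceau is typical of a trapped bubble or poor contact, and lost RNA binding couldn't make the input and ladder fade too. Your first two captures still stand, and today's mutant lanes simply can't be read.

Rerun the saved eluates with their inputs, putting wild type and mutant in neighbouring lanes. If your usual signal is strong, load only half of what remains so that you have another try. Assemble the sandwich wet, roll out each layer, and replace the sponges if they've flattened. If you use PVDF, wet it completely in methanol first, since a dry spot leaves a similar patch. Check the Ponceau before blocking, and only continue if it's even. Reprobing or exposing the old membrane for longer won't recover protein that never reached it.

Compare each eluate with its own input. I expect the mutant will match wild type again, in which case this counts as your third replicate, with the first blot recorded as a transfer failure. If the transfer is even but the mutant input is still faint, check expression or degradation, because BCA only measures total protein. Only a normal input with a weak eluate would suggest reduced capture, and you'd want a fresh experiment before believing that over two earlier results.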